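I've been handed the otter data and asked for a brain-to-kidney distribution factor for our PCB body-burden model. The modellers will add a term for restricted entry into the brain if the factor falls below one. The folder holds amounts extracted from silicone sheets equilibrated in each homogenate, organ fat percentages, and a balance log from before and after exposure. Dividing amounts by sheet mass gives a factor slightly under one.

That shortfall could come from PCBs in absorbed lipid. Kidney, though leaner, can put about twice as much lipid into silicone as brain does, enough to fake a deficit of several percent. Neither fat percentages nor an average gain would fix this.

I'll take each sheet's fractional gain, f, from the log and divide its blank-corrected concentration by (1 + Kf), using the congener's lipid/silicone coefficient K, or roughly 23. The twofold pattern is tentative, so I'll check it otter by otter. Only a deficit that remains beyond replicate scatter supports the extra term.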